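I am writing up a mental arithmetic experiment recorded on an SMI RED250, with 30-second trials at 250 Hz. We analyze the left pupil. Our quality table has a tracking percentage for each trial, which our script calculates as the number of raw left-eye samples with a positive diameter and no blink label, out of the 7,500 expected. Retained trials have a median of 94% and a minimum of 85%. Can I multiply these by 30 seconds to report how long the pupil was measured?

Yes, you can. The median is 0.94 × 30 = 28.2 seconds, and the minimum is 0.85 × 30 = 25.5 seconds.

That multiplication misleads when the percentage is BeGaze's own tracking ratio. That figure leaves blink-labeled time unpenalized, and because SMI's blinks apparently have no upper duration, lengthy signal loss can sit inside a highly rated trial. Your percentage comes from a direct count of raw samples in the eye you analyze, with blinks left out and the whole trial as the denominator. Any dropout lowers it, whatever label the software attached, so it already expresses pupil coverage.

You could write: "Left pupil diameter was measured for a median of 28.2 seconds per retained 30-second trial (minimum 25.5 seconds), counting raw samples with a positive diameter and no blink label."

Give your exclusion rules and counts alongside that sentence as usual. These durations describe the signal before cleaning, so if you later trim blink edges or remove artifacts, list the remaining time separately as usable seconds.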